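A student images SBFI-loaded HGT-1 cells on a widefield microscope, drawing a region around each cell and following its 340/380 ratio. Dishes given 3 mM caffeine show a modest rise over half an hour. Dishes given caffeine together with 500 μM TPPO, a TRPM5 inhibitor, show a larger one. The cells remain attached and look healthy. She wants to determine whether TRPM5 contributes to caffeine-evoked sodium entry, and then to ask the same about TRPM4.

**Question 1. Does the larger rise exclude TRPM5?**

It does not. At this dose, TPPO alone raises the SBFI signal in HGT-1 cells roughly as much as caffeine, so about twice the response is expected from the mixture. Yet reducing TRPM5 expression takes away most of the caffeine response. Imaging single cells cannot separate the two drugs' contributions, and healthy cells offer no assurance. TPPO may act on other channels, but that is unproven, and lower doses or other lines may differ.

**Question 2. Would another inhibitor, or a subtraction, settle the matter?**

Neither is dependable. Nicotine depresses resting sodium, which confounds an apparent block. The TRPM4 inhibitor 9-phenanthrol overlaps SBFI spectrally and washes out incompletely. She can titrate TPPO alone to seek a dose with a flat baseline, then image vehicle, caffeine, TPPO and the mixture. The relevant comparison is mixture minus TPPO against caffeine minus vehicle. Without a flat baseline, even that subtraction may miss inhibition.

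**Question 3. Which experiment should carry her conclusion?**

She should knock down each channel separately, include mock and non-targeting controls, and confirm by qPCR that roughly half or more of the transcript is gone. Each group receives vehicle or caffeine and is imaged every five minutes, with 340/380 nm excitation and emission near 500 nm. Because caffeine adds only a few percent, she should average cells within each dish and aim for six dishes per condition in at least four independent experiments.

At 30 minutes, each group's response is R(caffeine)/R(vehicle) − 1, where R is the background-corrected ratio. Fractional inhibition is 1 − response(knockdown)/response(control), and a consistent reduction supports involvement. A TPPO effect that remains after knockdown points toward another target.

Finally, the rise should be absent in sodium-free buffer and with histamine as the stimulus. Elemental mass spectrometry can confirm the sodium gain, which may be far greater than the fluorescence percentage.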